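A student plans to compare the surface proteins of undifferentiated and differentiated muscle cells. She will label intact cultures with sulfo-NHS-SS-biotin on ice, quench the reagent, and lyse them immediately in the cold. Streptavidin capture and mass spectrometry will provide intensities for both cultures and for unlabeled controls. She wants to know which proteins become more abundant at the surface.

**How does her signal arise?** Biotin attaches to exposed proteins, and streptavidin collects them, so the signal represents the surface at labeling.

**When would surface biotin mislead?** In uptake assays, label surviving MesNa stripping gets counted as internalized. Its level differs between labs, so each must measure and subtract a never-warmed, stripped control, masking with free streptavidin if needed.

**Does that apply here?** No. She lyses straight after cold labeling, and masking would hide her intended signal. She should capture as planned and compare cultures, using the unlabeled controls for nonspecific binding.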